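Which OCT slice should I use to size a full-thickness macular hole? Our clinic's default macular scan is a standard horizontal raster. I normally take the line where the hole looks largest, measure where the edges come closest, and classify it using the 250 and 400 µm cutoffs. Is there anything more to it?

The slice you need may not be in your raster. You are right to measure where the edges come closest, but that should be done along the hole's widest meridian, which is oblique or vertical about three quarters of the time. Expect horizontal readings to run about 50 µm low on average, with plenty of variation between eyes.

If you can, take about 24 radial lines centered by hand on the hole. Switch to 1:1 µm, select the line with the widest hole, and put your calipers across its waist, parallel to the pigment epithelium and away from any operculum. That reading needs no correction.

With only the raster, add 45 to 50 µm for a rough equivalent, unless the hole is known to be round. Anything within about 40 µm below a cutoff more likely belongs in the next group, so you might write "235 µm, horizontal raster, probably medium."

The evidence for that offset is narrow, so check it by scanning some eyes both ways. Stay with uncorrected horizontal numbers whenever a protocol calls for them.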